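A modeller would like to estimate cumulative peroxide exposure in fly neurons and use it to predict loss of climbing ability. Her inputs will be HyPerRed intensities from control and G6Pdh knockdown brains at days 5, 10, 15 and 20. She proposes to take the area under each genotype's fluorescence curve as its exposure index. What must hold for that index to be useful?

Write the intensity as F = B + A × f(P), where B is background, A is the amount of working sensor, and f increases with peroxide P. Integrating F − B compares exposure only if A is similar between genotypes.

Age matching does not ensure this. HyPerRed anecdotally loses all fluorescence in older knockdown neurons, while controls fade less. As A approaches zero, F approaches B whatever P is, so the most stressed days could add nothing to the integral.

Two requirements follow for every genotype and age. F must exceed B, measured in sensorless brains at identical settings, and changing P must change F. For the latter, first try 600 µM H2O2 and then 10 mM pyruvate, a recipe from digitonin-permeabilized larval eye discs. Pilot day 20 first.

Late damage needs a measure without A in it, so reserve brains for the calyx ratio of 4-hydroxynonenal (1:100) to N-cadherin (1:10) staining.

If every age passes, integrate the whole curve. Otherwise, mark failures unmeasurable, integrate only the early interval valid in both genotypes, and enter late staining as a separate variable.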